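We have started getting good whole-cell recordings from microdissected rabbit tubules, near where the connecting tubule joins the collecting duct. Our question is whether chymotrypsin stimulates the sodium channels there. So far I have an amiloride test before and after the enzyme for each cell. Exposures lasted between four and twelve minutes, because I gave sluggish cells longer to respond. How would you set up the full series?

Read every cell at the same early time, and subtract what mock-treated cells do over that interval. Currents in this region can rise unaided, so your sluggish cells had extra time to accumulate drift. Protease responses can also decay, which makes late readings understate activation.

Choose the time from pilot recordings, then freeze it. Three minutes suits 20 µg/ml trypsin in mouse tubules, where the peak comes at roughly 3–5 minutes, but that guidance rests on one laboratory and needs rechecking for your enzyme and species.

Cycle 4 µM amiloride off and on every two minutes throughout, provided it washes out fully, and take unblocked minus blocked current each time. After two baseline cycles, introduce the enzyme into both solutions at time zero. Divide the +3 minute value, or your chosen alternative, by the −1 minute value. From each ratio, subtract the mean ratio of separate cells from the same segment given an enzyme-free exchange.

Keep recording past five minutes and overlay the groups, looking for a rapid separation. Include absolute currents, since small baselines make ratios noisy.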